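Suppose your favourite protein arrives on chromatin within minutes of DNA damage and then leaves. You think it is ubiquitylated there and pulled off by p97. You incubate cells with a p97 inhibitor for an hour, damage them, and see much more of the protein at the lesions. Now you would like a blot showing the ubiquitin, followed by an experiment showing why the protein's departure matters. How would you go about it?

Most of us would keep the pretreatment and expect a heavy smear. Yet you may get a far weaker one. Throughout that hour, the cell keeps attaching ubiquitin to proteins it cannot clear. When the damage comes, there is probably little left to spend. A proteasome inhibitor can do the same thing. Your protein may therefore be crowded onto chromatin with less ubiquitin on it.

So begin with no drug. Take a short time course around fifteen minutes, use denaturing lysis, and digest with nuclease so that you recover what was bound to DNA. Pull down your protein and blot it. Include undamaged cells for every treatment. In each lane, divide ubiquitin by recovered target, then divide that ratio by the one for undamaged vehicle.

If you still need the inhibitor, set pretreatment beside addition at or after damage. Adding it late makes sense but has not been validated, so it has to give more signal than vehicle to earn its place. Look at a second induced substrate too, and at free ubiquitin if you can. Losing both points to a general shortage.

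Now for function. Put a mutant that cannot be ubiquitylated into knockout cells, with wild-type rescue alongside, and compare residence and downstream recruitment. If your protein belongs to a ligase, as DDB2 does, verify that the complex still forms and modifies its other targets. The knockout alone would lose those modifications as well. Then give the mutant cells the inhibitor. Further changes expose what the drug does apart from your protein's ubiquitylation.

How general is this? The evidence is narrow, depletion is inferred, and different labs get different answers, so run the comparison yourselves. Shorter treatments, later harvests or isolated chromatin may behave differently. And these drugs remain useful for blocking removal or collecting conjugates that form continuously.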